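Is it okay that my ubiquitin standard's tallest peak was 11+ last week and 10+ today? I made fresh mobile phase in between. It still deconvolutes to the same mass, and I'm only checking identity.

Yes, that's fine. A shift of one charge state in the tallest peak is normal, and the deconvoluted mass is what matters for identity. Unmodified human or bovine ubiquitin should give an average mass of about 8,564.8 Da, with the 11+ ion near m/z 779.6 and the 10+ near 857.5.

The fresh mobile phase is the likely reason. Small differences in acid or organic content change how many protons the protein picks up during electrospray, as does ordinary variation in the source. When neighboring charge states are similar in height, very little is needed to swap their order.

There's no need to remake the solvent or retune. For your log, record the mass error, overall signal and mobile phase date, which track performance better than the tallest charge state does. I'd only look further if the mass left your usual tolerance, the signal fell sharply or the whole envelope moved by several charges, and then I'd first check that the right acid went in at the right concentration. Go ahead and run your samples.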